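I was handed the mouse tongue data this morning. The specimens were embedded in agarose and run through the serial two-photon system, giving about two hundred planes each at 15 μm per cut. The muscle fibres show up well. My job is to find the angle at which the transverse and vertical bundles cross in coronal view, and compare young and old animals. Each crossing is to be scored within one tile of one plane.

Angles from a cut stack make me think about drift. Planes can creep sideways by a few hundred microns over a run while still looking well aligned, and anything traced through depth then picks up a false tilt. If I needed the bundles' slope from front to back, I would want spherical beads in the block so that I could solve for the plane offsets.

But both arms of each angle here lie in the same tile of the same image. No cut or stitching seam separates them. Whatever offset that plane has is added to every point equally and cancels when I subtract coordinates. I can use the data as they are.

I'll check the pixel calibration, hide the age labels and choose comparable planes by anatomical landmarks. At each crossing I'll draw a vector along each bundle, a and b, and calculate the acute angle as arccos[|a·b|/(|a||b|)]. Then I'll average within each mouse and compare the age groups, describing the outcome as the crossing angle in the coronal plane.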